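Breaking one thing on purpose often breaks whatever shares its supports. I've been reading about simulated neural networks, where shuffling connection strengths tests the value of learned wiring. It can also leave some neurons short of inhibition, probably destabilising activity, so wiring gets excessive credit.

In yeast, a mutant origin recognition complex chosen for its inability to hydrolyse ATP also binds DNA poorly in stringent assays. The mechanisms differ, but each control hides a second defect behind the advertised one.

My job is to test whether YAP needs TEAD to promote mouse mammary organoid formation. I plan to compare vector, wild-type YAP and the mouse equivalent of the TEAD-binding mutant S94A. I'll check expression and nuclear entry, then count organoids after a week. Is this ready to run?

I too have a single alteration whose side effects would be booked to its target, and my checks wouldn't reveal them. The mutation is my shuffle, and another lost partner would be my second defect. I could overstate the need for TEAD.

In basal mammary cells, S94A also weakens association with serum response factor, and abolishes IL6 and sphere responses that TEAD depletion increases. I can only suspect this in my organoids, but the plan needs changing. My main comparison will be wild-type YAP against vector, with and without knockdown of every expressed TEAD. After confirming that Cyr61 and Ankrd1 fall, I'll claim a requirement only if YAP's advantage disappears in healthy cultures.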